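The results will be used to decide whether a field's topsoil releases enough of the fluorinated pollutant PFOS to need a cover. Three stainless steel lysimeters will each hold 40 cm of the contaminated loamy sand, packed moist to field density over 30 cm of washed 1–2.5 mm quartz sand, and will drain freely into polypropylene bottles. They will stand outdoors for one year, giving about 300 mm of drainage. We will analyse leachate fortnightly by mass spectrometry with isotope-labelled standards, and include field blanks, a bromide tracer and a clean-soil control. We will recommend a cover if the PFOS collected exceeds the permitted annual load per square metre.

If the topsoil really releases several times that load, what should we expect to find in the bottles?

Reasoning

The bottles will record PFOS leaving the quartz sand, which equals the topsoil's release only if that layer passes it on within the year. Analytical losses worry me little, since polypropylene is suitable, labelled standards correct for recovery, and blanks reveal contamination. Fine soil over coarse sand can hold water back, but with 300 mm draining, water is evidently getting through.

Could the quartz itself retain PFOS? A 30 cm layer weighs about 480 kg per square metre. Assuming a weak partition coefficient of 0.1 litres per kilogram, sorption delays arrival by about 50 mm of drainage. That alone would not conceal a severalfold exceedance.

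However, freely draining coarse sand holds mostly air, with thin water films around its grains, and PFOS is a surfactant that accumulates where air meets water. Grains about 1.7 mm across, filling 60 percent of the volume, offer roughly 20 square centimetres of surface per cubic centimetre. Their films will have a comparable area, possibly several times larger with roughness. Dilute PFOS has an interfacial partition coefficient of roughly 0.05 cm, depending on water chemistry. Multiplying 0.05 by 20 by the 30 cm depth gives 30 cm of additional drainage before the main front arrives. That is the entire year's flow, and rough grains could stretch it to several years.

Bromide ignores these interfaces. At 5 percent water content, it would cross the sand in about 15 mm of drainage and suggest that everything was working. The clean-soil control would not expose the retention either.

I would therefore expect little PFOS for months, perhaps with storm pulses or a late rise, and a total that risks falling below the limit despite the true exceedance. I am fairly confident of substantial undercollection, though less sure of its size. Before ruling out a cover, extract the whole depth of quartz sand at the end of the year and add its PFOS to the amount in the bottles.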